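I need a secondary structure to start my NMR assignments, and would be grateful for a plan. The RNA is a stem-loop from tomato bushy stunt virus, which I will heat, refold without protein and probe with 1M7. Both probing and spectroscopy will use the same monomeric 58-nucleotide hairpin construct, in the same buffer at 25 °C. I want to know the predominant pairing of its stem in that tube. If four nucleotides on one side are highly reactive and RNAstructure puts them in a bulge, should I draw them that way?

Yes, draw the bulge. An ordinary SHAPE-directed fold suits this job.

That approach falls short when it is used to list functional pairings between distant parts of a genome. In refolded, protein-free RNA of this virus, it omits some functional pairings that span a kilobase or more. This is partly because some are largely unformed in the sample and so contribute little to an averaged signal. In such a search, a reactive strand is no reason to reject a candidate.

Your whole molecule, however, is a 58-nucleotide hairpin, and you want its main conformation under the very conditions in which you probe it. It contains no distant partner to overlook. Whatever those four nucleotides do in the complete genome has no bearing on the molecules in your NMR tube, and the population average is the information you need.

1. Refold the RNA in your chosen buffer and equilibrate it at 25 °C.

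2. Treat one portion with 1M7 and a matched portion with solvent alone.

3. Quantify modification at each nucleotide, subtract the control and normalize as usual. Enter unreadable positions as missing data.

4. Load the sequence and reactivities into RNAstructure. Use a slope of 2.6 and an intercept of −0.8 kcal/mol, which penalize pairing at reactive positions and modestly favor it at unreactive ones.

5. Take the lowest-energy structure and color it by reactivity. Read high values in the usual way, as marking nucleotides that are flexible in this sample.

6. Write out the predicted base pairs in order along the stem, to guide the sequential assignment of imino protons.

Use that single model, with the four reactive nucleotides bulged out, and begin your assignments in its longest uninterrupted helix.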